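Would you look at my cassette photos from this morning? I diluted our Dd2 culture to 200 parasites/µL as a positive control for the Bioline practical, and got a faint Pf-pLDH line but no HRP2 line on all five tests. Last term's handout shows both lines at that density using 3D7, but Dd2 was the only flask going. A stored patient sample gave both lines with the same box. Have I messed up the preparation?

Your preparation is probably fine, because Dd2 has a deletion of the hrp2 gene and makes no HRP2. I can't see any photos here, but what you describe is the expected result. Dd2 retains hrp3, whose product can trigger the HRP2 line at higher densities, but often doesn't at 200 parasites/µL.

A faint Pf-pLDH line is also normal, as that density is near its detection limit. Provided the control lines appeared, your patient sample shows that the box works.

For the practical, you have a few options:

- Use 3D7 to match the handout. A frozen aliquot of ordinary culture will do, since the parasites needn't be alive, whereas regrowing a stock takes a week or two.
- Use the patient sample if you have enough and it is approved for teaching. Otherwise, buy a recombinant control containing both antigens.
- Keep Dd2 as an example of how deletions defeat HRP2 tests. Try 500, 1,000 and 2,000 parasites/µL, and pick the one giving clear pLDH while the HRP2 line stays blank.

Make dilutions in uninfected whole blood, freeze single-use aliquots and test a thawed one the day before class. If Dd2 stays in, update the handout so students don't think their tests failed.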